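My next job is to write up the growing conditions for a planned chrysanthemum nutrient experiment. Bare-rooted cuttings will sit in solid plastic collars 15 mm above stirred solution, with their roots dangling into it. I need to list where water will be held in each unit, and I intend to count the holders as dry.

Checking what the holders are made of comes first, and these are solid plastic. With peat pots at this height I would be wary, because peat can exceed 70% water by volume where roots bundle across the gap. I would then sort the pots by root connection and measure each group. Here the cuttings are bare-rooted and the collars have no pores, so even a wet bundle has no medium to soak. I will enter the holders as dry and list only the solution and the plants as holding water.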